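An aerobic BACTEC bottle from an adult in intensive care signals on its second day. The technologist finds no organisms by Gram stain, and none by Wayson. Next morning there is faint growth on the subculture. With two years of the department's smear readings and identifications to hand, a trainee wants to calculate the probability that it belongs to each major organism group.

To arrive here, an organism must be present, escape Gram, and then escape Wayson. For one group with prevalence p, let G, W and M count past isolates first seen on Gram, first seen on Wayson, and never seen. Multiplying gives

p × (W+M)/(G+W+M) × M/(W+M) = pM/(G+W+M).

Divide by the sum across groups to obtain probabilities. Prevalence alone works only if double-miss rates are equal, but yeasts escape far more readily than staphylococci. Expect about even odds of yeast, usually Candida albicans. Those odds are tentative, so substitute the department's own counts.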